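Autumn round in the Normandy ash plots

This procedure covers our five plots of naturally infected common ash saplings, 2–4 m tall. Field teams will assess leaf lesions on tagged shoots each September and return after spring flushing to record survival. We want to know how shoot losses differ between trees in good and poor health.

1. Assess tree health from the crown, because shoot scores can flatter a damaged sapling that has resprouted.
2. Count every tagged shoot's leaves. Those with more than 20, usually collar sprouts on badly affected trees, develop less necrosis and die far less often by the next season, a finding drawn from few, unmatched shoots.
3. Omit these shoots from the main analysis, so that they do not dilute losses on unhealthy trees.
4. To keep their information available, report the omission with their share, necrosis and mortality.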